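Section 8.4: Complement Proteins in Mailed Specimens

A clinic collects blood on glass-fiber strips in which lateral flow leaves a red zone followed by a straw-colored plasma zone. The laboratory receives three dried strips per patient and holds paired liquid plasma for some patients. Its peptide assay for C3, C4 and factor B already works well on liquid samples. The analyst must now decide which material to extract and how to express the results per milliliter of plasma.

Uniform color does not imply uniform recovery. Material within 5 mm of the red zone may give almost double the protein per area found farther along, where the decline becomes gradual. Extracting the full plasma zone therefore raises the estimate by roughly a fifth compared with leaving this band out.

The analyst should discard the band and extract one full-width piece extending from 5 to 20 mm beyond the red cells, entirely within the plasma. Its volume equals its area multiplied by a factor calibrated against paired liquid plasma. Where all proteins on a replicate run high or low together, the correction is:

Normalized response = response × (mean total protein across strips / this strip's total protein).

Uncorrected values are retained because normalization removes true differences in total protein between patients. Each target needs a coefficient of variation under 20% and a review of its strip-to-liquid ratios.

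The window has been little tested across devices. Before adopting it, a laboratory should measure successive 5 mm sections on triplicate strips from two or more donors and locate where raw recovery flattens.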